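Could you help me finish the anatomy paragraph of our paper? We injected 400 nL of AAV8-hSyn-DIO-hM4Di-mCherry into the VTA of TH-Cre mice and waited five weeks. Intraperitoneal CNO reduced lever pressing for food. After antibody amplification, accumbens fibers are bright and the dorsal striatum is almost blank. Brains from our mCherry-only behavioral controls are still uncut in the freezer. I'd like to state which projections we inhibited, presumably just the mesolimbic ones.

Cut those control brains first. Your stain locates the receptor, and the fusion can label less territory than unfused mCherry even after amplification. CNO acts at cell bodies, so unseen axons may have lost output too. Evidence for this mismatch is qualitative and gives no correction factor, so check your own tissue.

1. Confirm comparable serotype, promoter, titer, volume, coordinates and expression time.
2. Check that both groups have similar labeled cell bodies, looking especially for nigral spread.
3. Stain and image matched striatal sections identically. If unfused mCherry extends dorsally, report that territory as potentially affected. If the maps agree, you can claim preferential accumbens targeting.
4. Before calling the dorsal striatum spared, measure dopamine release there with and without CNO.
5. To attribute the behavior to accumbens-projecting neurons, retest with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the VTA. Their collaterals remain exposed.

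For now, write: "Receptor staining was dense in the accumbens and sparse dorsally. Because the fusion may underreport axons, inhibition may have included dorsal striatal projections."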